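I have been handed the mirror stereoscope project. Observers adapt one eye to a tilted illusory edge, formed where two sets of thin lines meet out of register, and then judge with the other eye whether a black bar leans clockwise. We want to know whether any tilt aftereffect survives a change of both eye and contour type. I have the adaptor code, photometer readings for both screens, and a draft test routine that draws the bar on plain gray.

First I must redraw the test so that the bar sits among the adaptor's lines. The draft changes eye, contour type and background together. Tilt aftereffects weaken when the background changes, even at equal mean luminance, so I could get almost nothing and wrongly blame the switch of eye or contour. Dividing by an illusory-to-illusory aftereffect would not rescue me, since only that denominator keeps its background.

I will reuse the inducers' orientation, width, spacing and luminance, with the same field luminance and aperture. The lines will run unbroken, without offsets, midway between their adapting positions, and the bar will go on top.

Could the crossings cause an effect themselves? I need a second version with lines stopping short, leaving a 0.5° strip around my 0.1° bar. Jittering their ends by up to 0.3° will keep them from forming an edge.

Gray stays as one comparison. The other will be short lines orthogonal to the inducers, with the same total length as the stopped lines and jittered positions so that gaps cannot betray tilt. Mean luminance must be equal throughout.

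Each background gets its own unadapted baseline in the tested eye, and I will counterbalance the adaptation blocks. For test orientation x, I will fit P(clockwise) = 1/(1 + exp(−a(x − b))) and subtract baseline b from adapted b, cancelling any additive bias from the lines. Then I will compare matched with mismatched backgrounds within observers, using bar-to-bar adaptation as a reference that I expect to be much larger. A lower a would warn me that the lines just make judging harder. If time allows, I will cross two backgrounds between adaptor and test, since similarity should favor both matched pairings.

The evidence rests on few observers and the mechanism is unsettled, so I will pilot within one eye before estimating the effect across eyes.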